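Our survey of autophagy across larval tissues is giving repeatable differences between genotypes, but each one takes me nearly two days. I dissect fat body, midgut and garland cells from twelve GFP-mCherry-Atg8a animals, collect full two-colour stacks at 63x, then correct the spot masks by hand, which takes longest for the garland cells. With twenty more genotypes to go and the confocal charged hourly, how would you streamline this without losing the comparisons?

First, try replacing garland cell spot masks with mean background-subtracted GFP per cell in one consistent plane, relative to controls. These cells seem to degrade the reporter so fast that dimmer means more autophagy, and puncta or mCherry scores can be repeatable yet rank genotypes backwards. This may not hold in every lab, so check that Tor RNAi lowers GFP and Atg5 RNAi raises it. Then remeasure your existing stacks, provided settings and UAS dosage matched.

If that saves too little, screen the remaining twenty genotypes in one tissue and reserve the full survey for hits. Fat body is usually easiest to dissect and segment, provided your existing data show that it captures the differences. If garland cells are central to the question, keep them and drop midgut first.

Use your finished datasets to test the shortcuts. Reanalyse them with six or eight animals, and with one to three planes at a fixed anatomical level, then adopt the smallest design that preserves the effect sizes and genotype ranking. Cut planes and cells before animals, since animals are your replicates.

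In fat body and midgut, measure mCherry-positive area fraction and the GFP to mCherry ratio within that area, neither of which requires splitting touching spots. If you need counts, train ilastik using your corrected images and validate it on genotypes it has not seen.

Fix and mount several genotypes together, keeping the time to imaging constant, and run saved stage positions. Try 40x oil if it resolves your puncta. Include the same control in every batch and repeat two completed genotypes to link old and new data.

Dissect and fix all three tissues from a few genotypes you especially care about, because a single-tissue screen will miss tissue-specific effects.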